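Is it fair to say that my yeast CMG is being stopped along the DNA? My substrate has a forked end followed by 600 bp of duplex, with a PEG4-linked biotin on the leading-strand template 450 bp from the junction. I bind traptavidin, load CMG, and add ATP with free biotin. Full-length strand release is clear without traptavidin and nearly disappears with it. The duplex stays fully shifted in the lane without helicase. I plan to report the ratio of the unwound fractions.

Yes, that reading is sound. Binding the protein first causes trouble on short forks, where it sits near the entry site and seems to impede CMG loading. In those cases you would load the helicase, add the protein and then give ATP. Your biotin is 450 bp away, much too far to crowd the junction, so keep your order. Spontaneous loss mainly concerns streptavidin on standard biotin-dT in duplex DNA, and your attachment evidently holds. Subtract the helicase-free background, take your ratio, and report a leading-strand block, as expected for CMG.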